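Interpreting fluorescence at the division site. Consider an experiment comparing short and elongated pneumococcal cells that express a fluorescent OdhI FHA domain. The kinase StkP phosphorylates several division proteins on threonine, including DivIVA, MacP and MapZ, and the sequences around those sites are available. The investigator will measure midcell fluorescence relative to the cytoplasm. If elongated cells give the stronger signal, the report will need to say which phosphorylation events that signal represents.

Assign the signal by removing phosphosites one substrate at a time. Ranking sequences by their pThr+3 residues is unsafe, as is assuming that all substrates contribute. In R800-derived pneumococci, this sensor depends on DivIVA phosphorylation. Exchanging the DivIVA and MacP motifs weakens recruitment by DivIVA, and MacP recruits nothing detectable even though it is phosphorylated.

The first two steps establish the assignment, and the last two examine what else contributes.

1. Construct one mutant per candidate, replacing all of that protein's phosphoacceptor threonines with alanine. Confirm on an anti-phosphothreonine blot that the other substrates remain phosphorylated, so that a dark septum cannot be blamed on a general loss of kinase activity.

2. Image the sensor in every mutant alongside wild type, using the same settings. Removal of a dominant site erases most or all localized signal, whereas removal of the others changes little. This works whatever causes the preference. It identifies a required phosphosite, which could recruit the sensor either directly or through a partner.

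3. To look for additional contacts, model the domain with each phosphorylated substrate in AlphaFold3 and inspect interfaces outside the phosphopeptide. Docking confidence alone does not identify the target.

4. Mutate a predicted contact on the substrate, on the sensor, and on both. Quantify localized fluorescence, blot for phosphorylation and sensor expression, and look for aggregates, which complicate the interpretation of sensor mutants.

In pneumococcus, mutating either side of a predicted contact between a DivIVA helix and an FHA loop lowers recruitment, and mutating both lowers it further. Whether this contact explains the failure of swapping is unsettled, since DivIVA may instead supply the most abundant or accessible phosphothreonine.

For the comparison of short and elongated cells, include both size classes in step 2. Expect the DivIVA mutant to lose the midcell signal, and on that result report the size difference as a change in recruitment that depends on DivIVA phosphorylation.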